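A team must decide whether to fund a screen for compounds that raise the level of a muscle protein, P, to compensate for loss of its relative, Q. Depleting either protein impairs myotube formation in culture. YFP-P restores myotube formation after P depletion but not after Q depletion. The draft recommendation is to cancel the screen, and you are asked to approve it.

**1. Do these data justify cancellation?**

They do not. The compounds would raise native P, which has not been tested. YFP might leave P able to do its own job while preventing it from doing Q's, so even complete self-rescue cannot validate the failure.

**2. Which experiment should decide the matter?**

Express untagged P in Q-depleted cells, marking them with a fluorescent protein made separately from the same vector. Run empty vector, untagged Q and YFP-P alongside, and repeat the set in P-depleted cells. Use knockdown-resistant constructs, compare protein levels by immunoblot, and score myotubes against both unrescued and control cultures. How often tags conceal substitution is unknown, so the answer cannot be assumed either way.

**3. How does the outcome change the recommendation?**

Rescue by untagged P supports screening for compounds that reach that expression level, although other functions of Q need their own tests. Cancellation is supported if untagged P rescues its own depletion yet fails to replace Q at the levels the team hopes to reach, while untagged Q succeeds. Until then, record that replacement by native P remains untested.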